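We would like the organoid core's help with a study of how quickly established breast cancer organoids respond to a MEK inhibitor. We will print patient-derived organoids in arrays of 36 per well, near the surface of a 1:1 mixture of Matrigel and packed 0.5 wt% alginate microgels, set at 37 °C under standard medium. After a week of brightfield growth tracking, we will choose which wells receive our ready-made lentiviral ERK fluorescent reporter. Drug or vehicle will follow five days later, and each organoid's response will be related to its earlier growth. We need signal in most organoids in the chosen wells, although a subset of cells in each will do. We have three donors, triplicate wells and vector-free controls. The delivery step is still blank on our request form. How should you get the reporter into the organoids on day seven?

Each organoid has to keep its identity from the growth tracking through to the drug response, which rules out dissolving the gel, infecting in suspension and replating. Adding virus at printing would come before you have chosen the wells. That leaves me with delivery through the medium or injection at each position.

My first worry about the medium is that lentivirus is about 100 nanometres across and moves poorly through set Matrigel. In an ordinary dome, much of it never reaches the deeper organoids. Your material, though, is roughly half alginate slurry. I would not expect virus to cross the microgels themselves, but it can go around them, through Matrigel diluted by the liquid they bring with them and interrupted by many interfaces. That may offer easier passage. More importantly, your organoids all sit near the surface, so the route is short and similar for each.

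The virus that arrives will mostly infect outer cells, leaving the cores unlabelled. You have said that a subset will do, and an ERK reporter can be read in individual cells, so this is acceptable, although the timing you measure will mainly describe the outer layer. Five days should be enough for expression, and the vector-free wells will show autofluorescence and any gross toxicity. A more serious risk is that small or slow-growing organoids remain dark and drop out, distorting the relationship with earlier growth.

Injection would bypass the gel, but it means hundreds of punctures, with variable leakage and a chance of displacing organoids. Wounding also activates ERK, and although that might settle in five days, I see little reason to introduce it for the coverage you need.

I would therefore add concentrated virus directly to the chosen wells on day seven, in the smallest volume of medium that safely covers the gel, leave it overnight at 37 °C and then feed normally. I am moderately confident that this will label most organoids, with penetration being the main uncertainty. Beforehand, I would try the dose on one spare week-old array from each donor, checking that most organoids light up and that the slow growers are among them.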